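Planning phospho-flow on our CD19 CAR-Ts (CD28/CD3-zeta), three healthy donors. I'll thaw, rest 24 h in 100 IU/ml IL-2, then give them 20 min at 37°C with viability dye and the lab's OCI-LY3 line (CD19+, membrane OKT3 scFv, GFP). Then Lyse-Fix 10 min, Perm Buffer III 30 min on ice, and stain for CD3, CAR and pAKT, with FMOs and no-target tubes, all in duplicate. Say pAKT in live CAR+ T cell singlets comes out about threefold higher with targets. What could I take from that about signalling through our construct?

I first ask what the targets present besides CD19. Their membrane OKT3 scFv binds CD3 epsilon and triggers the endogenous T cell receptor complex, which these CAR-Ts still carry. That activates PI3K and AKT within the same 20 minutes, helped by any costimulatory ligands on the lymphoma cells. This is a strong stimulus that could plausibly produce the entire threefold rise. Neither FMOs nor no-target tubes separate it from CAR signalling.

IL-2 also activates AKT, but both conditions share that exposure, so it should mainly raise the baseline. Attached lymphoma cells could contribute their own pAKT, although singlet gating with GFP exclusion should remove most conjugates, provided GFP remains detectable after the methanol buffer.

I could conclude only that these targets raise pAKT in CAR-positive cells, without attributing the rise to the construct. I would expect CAR-negative T cells in the same tubes to respond too, and would inspect that gate first, though subtracting its signal is unreliable because the pathways converge and can saturate. To test the construct, I would use OCI-LY3 lacking OKT3, ideally alongside a CD19-knockout counterpart and donor-matched untransduced T cells. A rise requiring both CAR and CD19 would support signalling through the construct, while the OKT3 line would serve as a positive control.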